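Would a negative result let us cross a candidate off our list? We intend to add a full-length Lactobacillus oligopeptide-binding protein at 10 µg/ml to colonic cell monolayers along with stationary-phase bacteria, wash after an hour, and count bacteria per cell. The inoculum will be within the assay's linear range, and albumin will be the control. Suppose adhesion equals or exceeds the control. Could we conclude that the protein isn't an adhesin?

An excessive inoculum can conceal inhibition, but working in the linear range takes care of that. Your inference also assumes that an unshortened binding molecule can only subtract contacts. One that attaches to both parties adds contacts too, and a final count cannot separate the additions from the losses.

Your protein might displace some lactobacilli from colonic receptors while tying others on. An unchanged count would thus be inconclusive, and a higher one could make you reject a real adhesin. Nor would a rise alone prove that bacteria use their native copy.

Reattachment of full-length protein to bacteria can drive adhesion up tenfold or beyond, so keep the candidate until you have a competitor that cannot do this. Check binding to each partner by flow cytometry with antibody-only controls. If it binds both, cut off the N-terminal region, and establish that the fragment still binds colonic cells but no longer binds bacteria.

Test both forms beside albumin at 0.1–10 µg/ml, going higher if needed to saturate the cells with fragment. If the full-length protein raises adhesion while the fragment lowers it, the candidate belongs on your list.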